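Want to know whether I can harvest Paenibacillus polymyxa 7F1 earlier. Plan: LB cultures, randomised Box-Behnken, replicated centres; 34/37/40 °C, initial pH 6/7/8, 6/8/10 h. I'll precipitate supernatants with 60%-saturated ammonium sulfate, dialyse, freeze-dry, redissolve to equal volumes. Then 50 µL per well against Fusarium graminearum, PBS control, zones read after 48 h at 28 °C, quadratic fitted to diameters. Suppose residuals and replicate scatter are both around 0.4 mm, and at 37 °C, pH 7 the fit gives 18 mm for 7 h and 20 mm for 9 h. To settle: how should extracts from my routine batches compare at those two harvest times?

I'm borrowing well diffusion from work on small, soluble antibiotics, so I'm relying on an active material that survives preparation and moves through agar. P. polymyxa can make both antifungal proteins and lipopeptides, and precipitation and dialysis may recover these unequally. That would matter for judging total activity in the broth, but the comparison here is between extracts prepared identically, and zones of 18 to 20 mm show that active material survives and diffuses.

Could the quadratic mislead me? It assumes a smooth response, and antifungal production can switch on abruptly. But 7 and 9 h lie inside the tested range, either side of the replicated centre. To erase the difference, the fit would need to be wrong by about 2 mm, five times the scatter. Residuals no larger than replicate scatter give me no sign of such a misfit.

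I'd therefore expect routine batches at 37 °C and pH 7, with the same inoculum, aeration and processing, to give about 18 mm at 7 h and 20 mm at 9 h. Harvesting earlier costs a real 2 mm or so. Because diameter tracks roughly the logarithm of concentration, that needn't mean only 10% less activity, so I'd harvest at 7 h only if an 18 mm extract meets your needs.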